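When an instrument sums components that respond differently, a strong response can shrink, vanish or reverse. In cultures where few cells take up DNA, an uptake blocker can increase the total found inside cells. The likely reason is membrane damage, which admits DNA to the majority and overwhelms any decrease in the minority.

In biofilm assays, stain from the floor of a well is usually dissolved along with stain from the waterline. When the waterline ring is thick, the floor can gain considerably while the reading hardly moves. Neither total describes the part of interest.

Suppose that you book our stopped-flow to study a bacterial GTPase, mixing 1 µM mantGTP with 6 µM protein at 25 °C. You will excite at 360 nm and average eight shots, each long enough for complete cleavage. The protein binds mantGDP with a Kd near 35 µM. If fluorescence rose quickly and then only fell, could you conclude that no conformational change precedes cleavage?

The photomultiplier collects light from every nucleotide state together, and the largest change decides the direction. A conformational rise would be the minority response, like the blocked cells or the floor film. Product release supplies the competing signal, since about 85% of the mantGDP ends up free and loses its enhancement. You could therefore reject a step that exists. We can only suspect this for your GTPase. Unlike regions of a well, however, signals with the same rate can't be inspected separately, however many shots you average.

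We recommend measuring the diphosphate Kd of several analogs and estimating retention as [E]/([E] + Kd). Choose a Kd well below your attainable protein concentration, for example 1 µM with 10 µM protein, and confirm fast binding and hydrolysis. If a slow rise emerges at the cleavage rate, either event could be limiting. Bring GTPγS carrying the same fluorophore, and verify that it remains uncleaved during recording. If the rise remains too, you have evidence for a change before cleavage.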